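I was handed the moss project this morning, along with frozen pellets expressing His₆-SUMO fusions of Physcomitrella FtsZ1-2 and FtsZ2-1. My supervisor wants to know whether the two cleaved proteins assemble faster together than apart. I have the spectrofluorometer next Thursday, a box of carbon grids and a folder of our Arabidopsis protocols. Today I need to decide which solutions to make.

The usual choice would be an Arabidopsis buffer or something resembling the stroma, but both moss proteins aggregate around neutral pH. I could end up comparing three suspensions of clumps. Increasing KCl would precipitate them too.

I'll therefore lyse in 50 mM glycine pH 9.5, 100 mM KCl, 1 mM MgCl₂ and 5% glycerol, adding 0.5 mM GDP for cleavage. The crucial bottle is the reaction buffer: 37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol. Sodium inhibits them, so I must reach for KOH.

On Thursday I'll compare each isoform at 7.5 µM with a mixture containing 3.75 µM of each, so extra protein cannot masquerade as synergy. Each gets 5 mM GTP at 25 °C while I record at 350 nm. Grids with and without GTP will tell me whether the signal means filaments.

The solubility evidence is slim, so I'll spin aliquots and measure what stays dissolved. Whatever speed difference I find may not hold in chloroplasts.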